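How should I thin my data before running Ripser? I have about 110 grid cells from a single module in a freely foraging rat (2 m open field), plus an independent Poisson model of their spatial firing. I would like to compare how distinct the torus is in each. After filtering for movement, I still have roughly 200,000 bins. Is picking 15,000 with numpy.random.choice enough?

Thin each dataset twice, once randomly and once by keeping the 15,000 bins with the highest mean activity, and treat both as your main result. Random picks alone can make a real torus look absent while flattering a Poisson model. The most active bins tilt things the opposite way. Keep everything downstream fixed, and say so if the ranking flips.

Also run both selections on a rhythmic version of your model. Sum cosines at your spike spectra's peak frequencies, rectify, normalize to mean one, and multiply every cell's rate by that signal. This control should behave like your rat.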